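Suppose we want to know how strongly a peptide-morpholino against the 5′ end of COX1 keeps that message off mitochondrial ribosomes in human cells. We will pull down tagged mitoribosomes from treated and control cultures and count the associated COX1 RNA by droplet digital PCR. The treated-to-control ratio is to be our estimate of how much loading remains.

That ratio would overstate the loading defect if the message itself became scarcer. In one human line, 5′ COX1 blockade rapidly depletes the mRNA, so allow for that here.

Let T be total COX1 mRNA, f the fraction bound and k the recovery. The count is B = k × f × T. With equal recovery:

fold change in B = fold change in f × fold change in T.

Therefore:

fold change in f = fold change in B ÷ fold change in T.

Halving T would thus halve B with no change in loading. Measure T in each lysate's input, using DNase-treated RNA and primers outside the binding sites. Sample early, while enough message remains. This division is the first correction to try, and it doesn't explain the loss.

Confirm silencing independently by protein labeling, alongside internal-site and peptide-only controls. Ribosome inhibitors affect T differently between labs, so measure their effect in your cells before using one for comparison.

Save input from every pulldown, and report both abundance and input-adjusted binding.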